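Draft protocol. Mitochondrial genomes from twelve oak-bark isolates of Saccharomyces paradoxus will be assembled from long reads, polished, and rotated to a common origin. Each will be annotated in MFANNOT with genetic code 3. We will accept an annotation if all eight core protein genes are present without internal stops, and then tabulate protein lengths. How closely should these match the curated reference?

Comments. A single parameter here decides both where a gene begins and what its codons mean. A value chosen for the second job can loosen the rules for the first, so that a program finds boundaries the cell doesn't use.

Code 3 reads AUA as methionine, and MFANNOT then also accepts it as a start, although it isn't an established initiator in yeast mitochondria. The AT-rich DNA ahead of these genes offers plenty of AUA. Expect many proteins to be longer than the reference, at a rough estimate by a few to a few dozen residues. The additions are in frame, so they will pass both acceptance tests and could be reported as strain variation.

Code 3 is right for translating these genes, but misplaces their 5′ ends in MFANNOT. Please revise as follows.

1. Define coordinates with `-g 4`. Code 4 also reads UGA as tryptophan, so it adds no premature stops.
2. Extract and join the exons, and discard MFANNOT's proteins.
3. Translate separately with code 3, and correct the table in exported records.
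4. Confirm that each core gene begins with AUG and that its N-terminus aligns with the reference.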